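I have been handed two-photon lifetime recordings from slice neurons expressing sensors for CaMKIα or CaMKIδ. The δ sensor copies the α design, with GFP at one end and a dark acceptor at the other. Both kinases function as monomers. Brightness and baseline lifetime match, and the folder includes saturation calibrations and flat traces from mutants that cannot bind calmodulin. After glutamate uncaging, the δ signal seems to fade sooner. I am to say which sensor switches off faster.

The usual approach is to fit each recovery and compare time constants, and its flaw is that it takes assembly on trust. With a multimeric kinase such as CaMKII, tags that one isoform tolerates can disrupt the holoenzyme of another. Neighbouring subunits sustain activity by phosphorylating each other, so a poorly assembled sensor should fade early, however I normalize it.

With that kind of protein, I would size each sensor against a singly tagged reference by fluorescence-detection size-exclusion chromatography, cross-check its diffusion, and test calmodulin-binding and autophosphorylation mutants. I would redesign and reimage any construct that assembled badly.

These kinases, though, work as monomers. There is no holoenzyme for the tags to break up and no neighbouring subunit to lose. Sizing would not help with this question, so I will do the ordinary analysis.

1. I will confirm that temperature, uncaging settings and frame rate match, and that the frames are short enough to resolve the faster recovery.
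2. I will subtract each spine's prestimulus lifetime from its trace, rejecting recordings with drift or too few photons by the same rules in both groups.
3. Starting at the end of stimulation, I will fit ΔL(t) = A exp(−t/τ) + C, where ΔL is the lifetime change, A is the decaying amplitude, τ is the decay time and C is any plateau.
4. I will inspect the residuals and add a second component only if they call for it.
5. I will average spines within each neuron and estimate the difference in τ with a confidence interval, allowing for neurons from the same animal.
6. I will use the saturation calibrations if amplitudes are wanted too.

The flat mutant traces already support a calmodulin-dependent signal. If the interval shows a shorter τ for δ, I will report that the δ sensor switches off faster under these conditions.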